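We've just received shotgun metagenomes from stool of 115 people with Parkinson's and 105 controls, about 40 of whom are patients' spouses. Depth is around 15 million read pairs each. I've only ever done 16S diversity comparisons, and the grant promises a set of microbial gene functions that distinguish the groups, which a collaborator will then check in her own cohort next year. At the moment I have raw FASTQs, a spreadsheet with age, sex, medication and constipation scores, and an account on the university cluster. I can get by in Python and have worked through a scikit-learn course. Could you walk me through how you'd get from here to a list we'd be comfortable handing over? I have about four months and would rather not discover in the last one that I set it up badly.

I'd build the list from covariate-adjusted association tests, with a classifier as a supporting check.

- In month one, agree on database versions and replication criteria with your collaborator. Run fastp, remove human reads, and pilot MetaPhlAn and HUMAnN on ten samples to size jobs.
- In month two, profile everything, regroup to KEGG orthologs, and keep those in at least 10% of samples.
- In month three, run MaAsLin with age, sex, depth, batch and a household random effect. Repeat with constipation added. Examine Parkinson's medication within patients, since it's confounded with diagnosis.
- In month four, freeze 20 to 50 functions passing 5% FDR with consistent direction across household resamples.

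For prediction, use elastic net with nested cross-validation, keeping spouses together. If few orthologs pass, try MetaCyc pathways, which need fewer tests. For exploratory candidates, average Gini importance over 20 random forests per split, keeping functions above the ranking's knee in all ten household splits. SHAP importance can leave fewer survivors at similar accuracy. This varies, so compare both on identical splits.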